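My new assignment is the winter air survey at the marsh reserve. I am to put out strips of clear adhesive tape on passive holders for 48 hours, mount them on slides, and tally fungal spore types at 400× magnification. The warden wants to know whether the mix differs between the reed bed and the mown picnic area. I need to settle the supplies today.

Would a sticky surface cost me anything? It would worry me if I were sequencing airborne wildlife DNA, where adhesive plate seals give non-specific PCR bands for reasons still unclear, and dry cotton with DNeasy Blood & Tissue is the starting choice. But I'm recognising spores down a microscope, with no extraction or PCR involved. Tape holds them in place for exactly that purpose. I'll order the usual tape, match the heights and exposure times, and count equal areas from both habitats.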